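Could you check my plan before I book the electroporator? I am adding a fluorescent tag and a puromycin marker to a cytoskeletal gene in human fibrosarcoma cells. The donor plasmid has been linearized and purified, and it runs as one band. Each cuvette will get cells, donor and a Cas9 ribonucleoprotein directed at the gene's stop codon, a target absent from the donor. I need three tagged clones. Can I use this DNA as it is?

Your tagged clones will arise when cells repair the Cas9 break using the donor as a template. Pre-cutting can cost colonies and targeted clones when an electroporated donor carries the only break and must recombine with an intact chromosome. Here the chromosome itself is cut, so that penalty cannot be carried over to your experiment.

Go ahead with the linear donor at your usual cell numbers. Include a donor-only control, select with puromycin, and pick colonies. Confirm candidates by PCR across both junctions, then sequence the tagged allele.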